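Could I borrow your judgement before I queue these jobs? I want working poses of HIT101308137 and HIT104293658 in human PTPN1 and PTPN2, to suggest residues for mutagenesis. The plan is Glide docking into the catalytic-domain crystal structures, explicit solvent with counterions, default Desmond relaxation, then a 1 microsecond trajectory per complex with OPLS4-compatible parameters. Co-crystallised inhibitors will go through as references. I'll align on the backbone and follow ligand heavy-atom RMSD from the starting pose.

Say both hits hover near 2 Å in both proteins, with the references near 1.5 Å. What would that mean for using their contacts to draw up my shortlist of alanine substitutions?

After alignment on the protein backbone, ligand RMSD responds to translation, rotation and conformational change relative to the starting pose, provided the ligand is not refitted on itself. A ligand leaving the pocket would reach many ångströms. Default Desmond relaxation ends without restraints, so a plateau near 2 Å represents real retention within the model. The 0.5 Å gap from the references is too small to interpret across different molecules.

One concern is that another random seed might send a hit drifting. To undermine the shortlist, that would have to happen readily enough to replace the main contacts. Poor poses often rearrange within tens to hundreds of nanoseconds, whereas each hit here would have held for a microsecond in each of two closely related pockets. Chance may alter peripheral contacts, but it is unlikely to explain all four plateaus.

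Another is that a wrong pose, or even a nonbinder, can stay trapped, particularly if an anionic group is held in the positively charged phosphate-binding site. Low RMSD therefore cannot establish affinity or selectivity. This matters much less for a shortlist, because alternative poses in one pocket share many neighbouring residues, and the mutagenesis itself tests the model.

The result would therefore support using these as working poses and drawing the shortlist from their contacts. Priority should go to side-chain interactions that persist through much of each trajectory, since alanine does not remove backbone contacts. In PTPN1, Tyr46, Asp48, Phe182 and Gln262 are natural candidates if contacted, together with their PTPN2 equivalents, with inhibition assessed against each mutant's own kinetics. Substituting Cys215, Asp181 or Arg221 would cripple catalysis, so those positions would need a direct binding assay.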